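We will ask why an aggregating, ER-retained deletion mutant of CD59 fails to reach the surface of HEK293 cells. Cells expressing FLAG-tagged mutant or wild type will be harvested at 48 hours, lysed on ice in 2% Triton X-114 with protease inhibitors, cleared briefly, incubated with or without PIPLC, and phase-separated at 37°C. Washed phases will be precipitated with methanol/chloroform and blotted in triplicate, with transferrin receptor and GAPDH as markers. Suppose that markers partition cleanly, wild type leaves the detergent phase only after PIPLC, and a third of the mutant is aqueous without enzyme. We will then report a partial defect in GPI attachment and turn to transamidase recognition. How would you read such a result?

Let's start with what puts a protein in the detergent phase: a hydrophobic surface that Triton X-114 micelles can reach. For folded CD59, that is the anchor, and its shift after PIPLC shows that the enzyme works. Clean markers argue against poor separation or carryover. Endogenous phospholipase activity is also an unlikely explanation, since wild type stays put without added enzyme.

But all our controls are folded proteins, and the mutant aggregates. Cold Triton X-114 need not dissolve those aggregates, and small ones will survive a brief spin. If they bury their lipids or present a mostly hydrophilic, glycosylated surface, fully anchored molecules could stay aqueous. Larger aggregates could be lost during clearing or sediment with the detergent droplet, so even the figure of one third may not describe the cellular pool. Neither wild type nor transferrin receptor would reveal this.

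Would the mutant's PIPLC response settle it? A shift would demonstrate anchors on some of the detergent-phase material, but would tell us little about what was already aqueous. Resistance would be ambiguous too, because aggregation or a still-acylated inositol can block cleavage. Meanwhile, a precursor that escaped the transamidase would normally keep its hydrophobic C-terminal signal, so failed attachment does not necessarily predict aqueous partitioning.

I would read the result as altered partitioning, with a substantial risk that aggregation is mimicking an attachment defect. I am confident the assay cannot separate these explanations, though either could be true. Before turning to the transamidase, we should add one check: label cells with tritiated ethanolamine, immunoprecipitate both FLAG proteins from fully denatured, uncleared lysates and aqueous fractions, and compare label per unit of protein. Aqueous mutant labelled comparably to total wild type would argue against failed attachment, while a clear deficit would justify pursuing it.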